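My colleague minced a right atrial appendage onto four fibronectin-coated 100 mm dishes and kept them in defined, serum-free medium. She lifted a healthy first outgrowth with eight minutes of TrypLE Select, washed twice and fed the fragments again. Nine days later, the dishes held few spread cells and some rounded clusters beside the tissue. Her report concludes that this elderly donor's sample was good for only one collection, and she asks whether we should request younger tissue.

The report blames the donor too soon. Clusters beside explants on otherwise bare plastic should first raise suspicion of failed adhesion. The enzyme probably removed the fibronectin along with the outgrowth, and there was no serum to replace it. Her washes cleared the enzyme but could not restore the coating. Time-lapse imaging would support this reading if it showed cells coming out and then retreating.

I recommend adding one step whenever tissue stays in culture after a harvest. Once the enzyme is rinsed away, she should cover each dish and its fragments with about 5 mL of 10 µg/mL fibronectin in saline, leave it for 30 minutes at 37°C, and exchange it for complete serum-free medium. Putting 10 µg/mL fibronectin in the fresh medium is an alternative. She should then look for cells flattening and moving outward.

Coating loss is an inference from limited evidence, and not every setup may suffer from it. Before changing donor criteria, she should compare both treatments with plain refeeding, using equal tissue masses from several donors.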